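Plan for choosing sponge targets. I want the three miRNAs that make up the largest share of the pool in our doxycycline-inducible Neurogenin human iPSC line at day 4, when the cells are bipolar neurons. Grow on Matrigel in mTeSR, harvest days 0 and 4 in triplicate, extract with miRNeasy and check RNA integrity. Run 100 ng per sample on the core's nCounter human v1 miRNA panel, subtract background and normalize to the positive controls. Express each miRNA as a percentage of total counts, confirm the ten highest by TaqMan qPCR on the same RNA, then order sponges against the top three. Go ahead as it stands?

Before ordering anything, I should ask whether the largest share of counts really is the largest share of molecules. The cells themselves worry me little. Day 4 neurons may retain plenty of miR-302 from their pluripotent state, but that would be a real part of the pool, and day 0 will help me recognize it. Matrigel should contribute negligible RNA beside a full culture, and miRNeasy with 100 ng input is an ordinary preparation for this assay.

The age of the v1 panel matters more. Its probes reflect an early miRBase, so later entries are absent, and some supposed miRNAs of that period, such as miR-720 and miR-1274, are really tRNA fragments. Those could inflate my denominator or take a top place, though they are recognizable by name, and most abundant neuronal miRNAs were known by then.

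What I cannot fix by inspection is the response of each probe. The digital counts look like a census, but every miRNA must first be ligated to a tag through its own bridge and then hybridized. Efficiency depends on sequence and on the exact 3′ end, and can differ severalfold or more. That largely cancels when I compare one miRNA between days, but I am ranking different miRNAs within a sample. Positive controls rescale the whole lane, so they leave the bias and the percentages untouched. Triplicates will simply reproduce it.

TaqMan does not rescue the plan as written. Raw Ct values carry their own assay-specific efficiencies, and testing only the ten highest cannot recover an abundant species that the panel undercounted. One overwhelming miRNA might survive all this, but I think there is a substantial risk of getting second and third place wrong.

So I will change the ranking step. I will nominate candidates by small RNA sequencing with randomized adapters on the same RNA, then quantify the top ten against synthetic RNA standard curves. The sponges get ordered from those copy numbers.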